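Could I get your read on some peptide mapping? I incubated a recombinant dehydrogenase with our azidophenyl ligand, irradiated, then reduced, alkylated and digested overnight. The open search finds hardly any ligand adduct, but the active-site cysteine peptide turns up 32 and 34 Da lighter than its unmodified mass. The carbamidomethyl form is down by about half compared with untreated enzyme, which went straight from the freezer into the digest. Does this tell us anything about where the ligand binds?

Not yet. The cysteine is being damaged, but that could happen without the ligand binding nearby. The -34 fits dehydroalanine and the -32 fits conversion to alanine, which you can confirm by MS/MS (-33.988 and -31.972). Your freezer control skipped both incubation and irradiation, so it can't identify the cause.

My first suspect is photochemistry at an unusually reactive thiol, either from UV alone or from activated azide, bound or free. Next is the workup, since TCEP can desulfurize cysteine and long alkaline digests promote elimination. A real crosslink that subsequently eliminated is possible, and would explain the scarce adduct. A very reactive thiol can also attack some aryl azides in the dark at millimolar levels, giving a labile sulfenamide (S-NH-aryl) and a -32 species that may form in the ion source. Whether your ligand does this needs testing.

Run enzyme with and without ligand, each dark and irradiated, with identical handling. Add irradiated samples containing excess non-azide competitor and, separately, a nonbinding aryl azide. Loss that needs ligand and light, is competed away, and isn't reproduced by the nonbinder supports binding near that cysteine. Check that the competitor isn't simply absorbing the UV.

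Irradiate briefly on ice above 300 nm, and take an intact mass with gentle source settings before reduction to see whether an adduct is there initially. Include the dark sample, since a sulfenamide has the same mass as a photocrosslink. Then desalt, use DTT without heating, and digest for about four hours at pH 7.5. Search explicitly for ligand minus N2 (28.006 Da) on any residue. If adducts remain elusive, try a diazirine analog or HDX-MS.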